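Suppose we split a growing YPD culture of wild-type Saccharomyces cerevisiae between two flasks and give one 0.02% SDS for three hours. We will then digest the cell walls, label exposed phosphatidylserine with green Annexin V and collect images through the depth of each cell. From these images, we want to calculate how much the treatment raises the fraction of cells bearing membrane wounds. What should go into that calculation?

Add a Calcofluor white stain, and count only cells with Annexin V signal outside chitin rings. The rule follows from the two sources of patches.

Digested cells show signal at bud scars even without stress. Let w be the fraction of cells with a patch outside scars, and let b be the fraction of the remaining cells with a scar patch. Counting any patch gives

P = w + (1 − w)b.

When w is near zero, P is near b, so a healthy culture looks injured. Subtracting the mock does not fix this. Even if b is the same in both flasks and w is zero in the mock, the difference is w(1 − b), which is too small. We need to observe w directly.

Scars contain chitin, but the patches added by SDS also coincide with chitin. Presence of chitin therefore cannot separate them. Shape can, because scars form rings and damage sites form spots.

To obtain the images, incubate both samples in buffered 1.2 M sorbitol containing 50 µg/ml Zymolyase 100T at room temperature for 90 minutes. Wash in the sorbitol buffer, apply Annexin V in calcium-containing binding buffer for 20 minutes, and follow with Calcofluor. Mock patches should be mostly on rings, and they give your strain's background frequency. Widespread signal raises suspicion of digestion injury or death, while a blank mock calls for confirming that the SDS cells stain.

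Dye entry provides a separate check. Compare untreated cells, SDS, 20 mM EGTA, and both, after 15 minutes in YPD with 2 ng/ml DAPI. SDS stains about a tenth alone and about three quarters with EGTA. Since chelation may either stop resealing or intensify damage, neither fraction can stand in for w.

Discard ring patches, keep all the others, including those on spots, and report 100 × (w in SDS − w in mock) in percentage points.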